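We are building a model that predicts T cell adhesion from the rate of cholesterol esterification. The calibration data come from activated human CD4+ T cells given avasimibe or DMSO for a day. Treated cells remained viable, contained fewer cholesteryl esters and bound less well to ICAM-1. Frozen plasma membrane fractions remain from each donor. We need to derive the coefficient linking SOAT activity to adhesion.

All the variation in esterification comes from avasimibe, which in these cells also suppresses glucosylceramide synthase (GCS). To a first approximation:

Adhesion change = a × SOAT change + b × GCS change.

One drug moves both terms, so these data cannot isolate a. It could even be zero.

Start by detecting the second term, since the evidence for it is limited. GCS converts ceramide into glucosylceramide, measured as hexosylceramide. Each lipid signal equals abundance times membrane recovery, so dividing cancels recovery. For each donor, calculate:

R = (hexosylceramide/ceramide with drug) ÷ (hexosylceramide/ceramide with DMSO).

Values consistently below one suggest reduced GCS activity, even without a ceramide rise.

Next, move each term separately. Estimate a with pactimibe at a non-toxic dose giving similar ester depletion, checking that sphingolipids hold steady. Estimate b with eliglustat or GCS knockout, because D-PDMP would introduce off-target terms of its own. If only GCS loss weakens adhesion, build the model around GCS. If both interventions do, retain both terms.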